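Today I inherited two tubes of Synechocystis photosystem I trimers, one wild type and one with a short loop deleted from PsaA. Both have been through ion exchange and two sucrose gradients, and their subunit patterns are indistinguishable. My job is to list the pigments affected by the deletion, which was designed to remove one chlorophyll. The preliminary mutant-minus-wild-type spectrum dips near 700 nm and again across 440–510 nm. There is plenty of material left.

My first impulse, like anyone's, is to label the dips "one chlorophyll lost" and "one carotene lost." But subtraction reports everything in the cuvette. If the wild type brought along more loose carotenoid, I would get that blue dip with every integral carotene still in place. One stray carotene per monomer contributes roughly 2% of the red maximum, enough to compete with the chlorophyll change I am after.

HPLC would count both kinds together, and new cultures might reproduce the same carryover. I need to see whether the dip survives another purification of both tubes.

This afternoon I will scan aliquots against matched blanks, at an absorbance near 0.8 at 680 nm. I will dilute what remains twofold with 30 mM Tricine-NaOH pH 8, 75 mM NaCl and 0.05% dodecyl maltoside, then layer it on fresh 10–30% sucrose gradients in the same buffer. Both go into one swinging-bucket run at 240,000 × g for 12 hours. I will leave the detergent mild, since stripping a real pigment would defeat the purpose.

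Tomorrow I will pull the trimer bands and rescan them identically. All four baseline-corrected spectra get scaled as S(λ) = N × A(λ)/Q, with Q the area over 550–750 nm and N the chlorophylls per monomer. I will provisionally set the mutant's N one lower, which changes its scale by about 1%. Then I will overlay today's and tomorrow's mutant-minus-wild-type curves.

If the blue dip goes and the red one stays, I will attribute the blue to loose pigment. If it only weakens, I will spin again and look for a plateau, since there is too little evidence to treat three gradients as always enough. If the red dip changes too, I must look for damage or free chlorophyll.

Only unchanged features larger than the variation between wild-type preparations go on my list, and a carotene entry will also need pigment analysis of the repurified trimers. I will report both stages in case weak binding proves relevant.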